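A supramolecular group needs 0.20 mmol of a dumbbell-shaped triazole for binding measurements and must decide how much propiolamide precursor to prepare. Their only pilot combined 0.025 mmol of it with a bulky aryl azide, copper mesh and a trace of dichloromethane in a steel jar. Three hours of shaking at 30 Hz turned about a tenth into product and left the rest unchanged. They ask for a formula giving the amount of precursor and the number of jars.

The usual calculation divides the target by the pilot yield, giving 2 mmol and 80 jars, but it treats an unfinished reaction as a fixed limit.

A jar charged with n moles delivers n × Y × R, where Y is crude yield and R is recovery. A target T therefore needs T/(YR) moles of precursor and T/(nYR) jars. Y accumulates over time at a rate that depends on active Cu(I), which even a large mass of metal may supply poorly. Sodium ascorbate can help, perhaps by releasing Cu(I) from surface oxides, although that explanation is unproven. Together with longer milling, it can raise Y severalfold.

So remeasure Y first. Confirm that the azide tolerates heat and impact and contains no sodium azide. Mill the alkyne with 1.5 equivalents of azide, 1.0 equivalent of ascorbate, eight times its mass of mesh and 0.23 µL of dichloromethane per milligram of total solids. Assay by NMR with an internal standard at 3, 6 and 8 h.

If YR reached, say, 0.5, they would need only 0.40 mmol and 16 jars. Precedent is sparse, so they should budget from their own measurement.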